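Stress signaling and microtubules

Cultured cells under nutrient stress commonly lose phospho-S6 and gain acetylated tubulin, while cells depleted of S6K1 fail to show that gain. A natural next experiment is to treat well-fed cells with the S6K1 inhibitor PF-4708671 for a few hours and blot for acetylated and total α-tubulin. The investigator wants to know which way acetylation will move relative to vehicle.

A quick forecast of a stress-like rise, or of no change because the protein remains, overlooks the kinase's own phosphorylation. Stress lowers both S6K1 activity and Thr389 phosphorylation. PF-4708671 blocks activity but raises Thr389 phosphorylation, possibly depleting a dephosphorylated form that supports acetylation. Expect acetylated tubulin to fall with dose and time, resembling loss of the protein. The evidence is narrow, so run a three-hour dose series and a time course at 10 µM. Check that phospho-S6 and the acetylated-to-total tubulin ratio decline against vehicle while phospho-Thr389 climbs.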